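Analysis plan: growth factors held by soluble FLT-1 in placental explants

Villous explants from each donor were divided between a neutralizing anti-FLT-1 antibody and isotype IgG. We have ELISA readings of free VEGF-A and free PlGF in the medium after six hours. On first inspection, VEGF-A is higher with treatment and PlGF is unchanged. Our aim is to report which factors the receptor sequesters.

Before interpreting PlGF, we will test whether this antibody releases it. An antibody can dislodge one ligand and leave another bound, even at overlapping sites.

We will preload immobilized FLT-1 with each ligand separately, then add antibody or isotype at the explant dose, keeping ligand concentration constant. After six hours, we will wash and detect retained ligand. The fraction displaced is 1 − (antibody signal / isotype signal), after background subtraction.

If PlGF is displaced, its unchanged level suggests a small pool or rapid clearance. Otherwise, we will report its sequestration as unresolved.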